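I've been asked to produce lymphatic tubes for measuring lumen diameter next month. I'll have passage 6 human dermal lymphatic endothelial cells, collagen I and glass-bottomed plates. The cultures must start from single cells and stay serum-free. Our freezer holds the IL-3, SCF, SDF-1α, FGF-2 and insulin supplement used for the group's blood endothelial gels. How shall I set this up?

The easy course is to copy the protocol for the nearest relative. But kinship doesn't guarantee a shared optimum, and a capable candidate can do very little under somebody else's conditions. I'm reminded of DNA-based cortisol sensors: at a temperature where one strand signals, another binds silently, probably because it has little refolding left to do.

For me, the medium would be that unlucky temperature. I'd have hardly any lumens to measure, and might write off perfectly good cells.

In fact, the five blood endothelial factors give these cells mostly cords, which appear to unravel with time. The known remedy, which I couldn't have deduced, is to oppose regression with drugs from the start.

I'll seed 2 million cells/mL in 2.5 mg/mL collagen and allow 30 minutes for setting. Then I'll immediately add Medium 199 with the insulin supplement, 50 ng/mL FGF-2 and 40 ng/mL of each other factor, together with forskolin, SB239063 and tubacin at 10 µM each and IBMX at 100 µM. I'll repeat that feed at 48 hours, fix at 72, and confirm that the branches are hollow by confocal microscopy before measuring them.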